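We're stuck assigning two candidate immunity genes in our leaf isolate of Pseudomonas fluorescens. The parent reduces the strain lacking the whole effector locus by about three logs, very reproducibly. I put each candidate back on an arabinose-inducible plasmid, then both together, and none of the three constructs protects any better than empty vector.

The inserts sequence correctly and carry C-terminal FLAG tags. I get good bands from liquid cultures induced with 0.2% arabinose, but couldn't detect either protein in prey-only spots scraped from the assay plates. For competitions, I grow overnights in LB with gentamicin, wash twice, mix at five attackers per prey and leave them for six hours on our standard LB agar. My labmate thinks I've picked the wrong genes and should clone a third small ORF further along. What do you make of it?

I'd hold off on the third ORF. Your competition protocol includes no arabinose, and the blank blots suggest neither candidate has been tested yet.

1. Induce the prey with 0.2% arabinose for two hours before mixing, so they're protected at first contact.
2. Add 0.2% arabinose to the competition agar, and rerun all three constructs alongside empty vector.
3. Blot prey-only spots again. If the bands are weak, try 0.5 to 1% arabinose.

If the proteins appear but don't protect, try untagged versions, because a C-terminal FLAG can interfere with function. Check too that you haven't clipped a signal peptide by choosing the wrong start codon. Only then would I clone the third ORF, alone and with the others, since the locus could encode another toxin that masks rescue.

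If one gene protects fully, the other might still block a toxin domain that spares your strain. To check, repeat in susceptible E. coli, using an attacker stripped of its other antibacterial effectors.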